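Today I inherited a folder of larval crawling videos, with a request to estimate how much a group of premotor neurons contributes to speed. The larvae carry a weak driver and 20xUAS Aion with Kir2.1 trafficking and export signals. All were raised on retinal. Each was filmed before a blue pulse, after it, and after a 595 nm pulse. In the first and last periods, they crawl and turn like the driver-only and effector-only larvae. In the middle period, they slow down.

The natural analysis is the change in each larva's speed from its own starting value. That works as long as the starting value represents a healthy animal.

I know when it might not. Aion with these signals can impair behavior at 20xUAS before the channel is deliberately opened. Light may still have a significant effect, but the drop starts from a lowered level and understates what the neurons do. For a new build I would therefore choose 5xUAS, and for an impaired line I would exclude stray light, apply closing light, and reduce expression if the deficit stayed.

Here, though, the retinal-fed larvae move like both genetic controls before the blue pulse, and they return to that level afterward. There is no baseline deficit to distort my estimate, so I will keep the line and use these videos.

For each larva I will calculate 1 − (speed after blue / speed before blue). I will compare that with the same quantity in the controls, to allow for the response to light itself, and report the difference with a confidence interval.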